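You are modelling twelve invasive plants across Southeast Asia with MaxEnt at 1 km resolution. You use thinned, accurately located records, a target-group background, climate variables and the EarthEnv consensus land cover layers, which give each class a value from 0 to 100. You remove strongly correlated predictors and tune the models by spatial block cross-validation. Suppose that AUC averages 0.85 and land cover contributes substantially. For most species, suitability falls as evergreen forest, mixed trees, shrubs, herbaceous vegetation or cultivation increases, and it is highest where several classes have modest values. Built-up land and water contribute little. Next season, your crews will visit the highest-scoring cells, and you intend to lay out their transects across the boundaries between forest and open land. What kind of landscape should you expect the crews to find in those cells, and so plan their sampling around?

Accurate, thinned records make it unlikely that location errors have simply scattered my plants into mixed cells. The target-group background reduces the pull of accessible places, and spatial blocking makes the AUC more credible. Built-up land and water contribute little, so I have no particular reason to expect towns or shorelines. I can reasonably trust that the model has found something, but its performance does not tell me what the predictor values look like on the ground.

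What does a modest value for several classes mean? These layers combine several global land cover products, weighted by their accuracy. A cell can score 30 each for trees, shrubs and cultivation because it contains separate patches of all three. It can also get those scores because the products give different labels to one continuous stretch of vegetation. Since the classes share a fixed total, falling suitability along each major class may express a single preference for cells where no label wins. It does not establish that forest meets open land there.

In Southeast Asia, much vegetation fits those labels badly. Regrowing fallows, degraded forest, bamboo thickets, young plantations and mixed tree gardens can each be read as forest, shrub or crop. They are also disturbed, well-lit habitats in which invasive plants thrive. That would explain both the ambiguous values and the high suitability without requiring any sharp boundary. True mosaics produce disagreement too, so some cells will have edges, but crews sent to cross them could often find none, or sample a minor margin while missing the invaded interior.

I expect mainly disturbed, intermediate vegetation, such as scrubby regrowth and smallholder tree crops, with clear forest boundaries in only some cells. I am only moderately sure of that mix, though confident that these layers cannot establish edges. I will plan transects across the vegetation types within each cell, treating boundaries as one stratum where they exist, and inspect recent high-resolution imagery of the top cells before fixing the routes.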